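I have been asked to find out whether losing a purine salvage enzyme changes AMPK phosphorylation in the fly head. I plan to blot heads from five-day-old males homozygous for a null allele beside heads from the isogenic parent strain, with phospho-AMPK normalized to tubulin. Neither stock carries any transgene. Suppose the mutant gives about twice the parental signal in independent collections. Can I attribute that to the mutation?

A doubling in male heads makes me pause, because nSyb-Gal4 driving a hairpin produces about that much even when the hairpin targets nothing in the fly. If this were a neuronal knockdown, I would have to show a clear rise over a driven non-targeting hairpin. But that artifact requires Gal4 to drive a construct, and my flies have neither Gal4 nor a construct. They differ only by the allele, so the parent strain is the right reference. I will run the blots as planned and attribute a reproducible doubling to the mutation.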